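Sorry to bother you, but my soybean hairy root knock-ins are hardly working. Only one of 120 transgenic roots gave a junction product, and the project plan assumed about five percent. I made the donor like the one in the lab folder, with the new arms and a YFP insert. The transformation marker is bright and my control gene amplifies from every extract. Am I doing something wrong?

Probably not. One in 120 is plausible for homology-directed repair, and five percent was optimistic. I'd check these in order:

1. Compare your donor with the folder map. Guide sites outside the arms, or replicon elements, are easily lost when swapping arms, and the old sites won't match a new guide. Make sure the finished knock-in can't be recut.
2. Sequence the target in 10 to 20 roots, since a bright marker doesn't prove cutting. If under about half are edited, try other guides.
3. Confirm your positive at both junctions with primers outside the arms, using wild-type DNA plus donor plasmid to check for artefacts.

If those pass, budget for 300 to 500 roots, screened in pools of five, or move the donor onto a geminiviral replicon. A U6 promoter reading into the donor from just outside one arm may also help, perhaps by opening the duplex. It's unproven in soybean and may work from only one end, so compare both, starting with the right.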